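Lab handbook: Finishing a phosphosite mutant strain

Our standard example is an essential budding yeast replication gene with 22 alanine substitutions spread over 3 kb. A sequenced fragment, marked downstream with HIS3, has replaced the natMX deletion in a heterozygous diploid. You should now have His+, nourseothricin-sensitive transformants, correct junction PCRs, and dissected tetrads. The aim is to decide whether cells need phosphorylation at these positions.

Do not score growth yet. The undeleted chromosome supplies wild-type sequence that can remove substitutions during integration without disturbing the marker swap. Such losses make a mutant look healthier. Their mechanism and frequency are not established, so check every strain.

1. Sequence the entire gene from genomic DNA of His+ haploids derived from several independent transformants. This is the decisive step, because nothing so far has read the integrated codons. Check all 22, especially those near fragment ends or far from HIS3. Mixed peaks suggest an additional wild-type copy.
2. Confirm four viable spores and 2:2 marker segregation. If His+ spores die, sequence the integrated allele in their parent, because it may be the complete mutant.
3. Record each strain under the substitutions it actually carries. A reverted site is untested, and its reversion does not show that it is important.
4. If sites keep reverting, clone the full allele with its native promoter into a centromeric plasmid, which needs no integration. Transform the heterozygous deletion diploid, sporulate, and recover haploids with both natMX and the plasmid. Verify the allele again. Use wild type on the same vector as the control, since copy number varies.
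5. Check that phosphorylation fell. On an immunoblot, divide the shifted signal by that protein's total signal, then divide by the same fraction for wild type on the same gel. Use at least three independent samples. The shift is only a proxy, and some can persist even after many sites are removed.
6. Examine pathway kinetics, localization, and backgrounds that disable parallel pathways, because colony growth can hide subtle defects.

If a verified strain grows normally, report that phosphorylation at the confirmed sites is unnecessary under the conditions tested. Unmapped sites may still matter.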